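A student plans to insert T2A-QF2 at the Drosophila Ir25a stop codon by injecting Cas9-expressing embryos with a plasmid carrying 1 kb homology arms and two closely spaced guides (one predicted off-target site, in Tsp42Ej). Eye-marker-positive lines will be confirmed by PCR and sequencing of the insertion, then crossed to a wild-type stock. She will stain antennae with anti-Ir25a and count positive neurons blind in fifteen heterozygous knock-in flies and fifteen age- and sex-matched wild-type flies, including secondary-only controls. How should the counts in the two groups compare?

The count depends on whether each neuron contains enough Ir25a to stain, so I would start with dosage. Insertion at the stop codon preserves the coding sequence, although T2A leaves a short C-terminal tail that could affect stability or antibody binding. Even if the edited allele gave no detectable protein, the wild-type copy should supply roughly half the normal amount. That might lose a few very faint cells, but most would remain above threshold, and the real reduction is probably smaller. QF2 itself is generally well tolerated and has no QUAS target here.

An off-target cut in Tsp42Ej is possible, and sequencing the insertion would miss it. Both genes are on the second chromosome, so one outcross wouldn't reliably remove it. To change the count, however, a mismatched site would have to be cut, the lesion inherited with the insertion, and the mutation act dominantly on antennal neuron survival or Ir25a expression. With a wild-type homologue present, that combination is very unlikely.

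She should expect essentially the same number and distribution of Ir25a-positive neurons in both groups, within normal fly-to-fly variation, and negligible secondary-only staining. This would show that the heterozygous knock-in preserves the pattern, though it wouldn't establish that the edited allele makes functional receptor.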